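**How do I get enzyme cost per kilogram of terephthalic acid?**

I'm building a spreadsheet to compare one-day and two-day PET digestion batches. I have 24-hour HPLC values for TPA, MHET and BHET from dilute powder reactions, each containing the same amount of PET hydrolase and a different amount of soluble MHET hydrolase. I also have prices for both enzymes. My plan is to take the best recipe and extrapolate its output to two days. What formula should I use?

**Best answer**

Divide enzyme cost per batch by TPA mass, which is PET mass × conversion × purity × 166.1/192.2 before recovery losses. However, you need measured inputs for each batch length, because the recipes can change rank.

Free MHET hydrolase can hold back PET breakdown even at small doses, and its removal of inhibitory MHET only repays that loss later. Zero helper might give the highest conversion on day one, while a middling dose wins on day two. Extrapolating could leave you costing the wrong recipe.

At your intended solids loading and fixed PET hydrolase, run helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Sample every 12 hours through 48 hours. Conversion equals 192.2 g/mol times the combined moles of all three products over starting PET mass, and purity is TPA's molar share. Divide conversions by the matching helper-free value to locate any crossover.

Then cost every dose at both harvests, since better purity may or may not offset lower conversion. Labs disagree about this effect, and high solids may shift it, so repeat the series before committing a budget.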